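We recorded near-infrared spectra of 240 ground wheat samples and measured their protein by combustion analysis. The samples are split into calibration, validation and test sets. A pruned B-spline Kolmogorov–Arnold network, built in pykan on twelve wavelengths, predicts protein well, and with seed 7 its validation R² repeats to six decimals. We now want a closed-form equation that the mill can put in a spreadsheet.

Start from how the equation is made. Training produces splines, and conversion replaces each with the best-scoring elementary function. Where candidates nearly tie, floating-point differences can apparently change the winner or its constants. That change feeds into later edges. Identical runs of seed 7 can therefore yield excellent or useless equations.

It follows that you must replicate within seeds. Run about ten seeds, then repeat at least three, including the worst and the one you will publish, about six times, in the same and fresh processes. Each time, pass all calibration spectra through just before converting, refit constants for about 200 steps without the sparsity penalty, and save the equation.

Copying error is e − n, the equation's prediction minus the network's. Scaling by the network's variation on validation samples gives

fidelity = 1 − Σ(e − n)²/Σ(n − mean(n))².

Count values below roughly 0.5 as failures. This cutoff is provisional and catches only catastrophes, so check protein accuracy too. Choose before opening the test set, and report the coefficients, failure count, and separate within-seed and between-seed spreads.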